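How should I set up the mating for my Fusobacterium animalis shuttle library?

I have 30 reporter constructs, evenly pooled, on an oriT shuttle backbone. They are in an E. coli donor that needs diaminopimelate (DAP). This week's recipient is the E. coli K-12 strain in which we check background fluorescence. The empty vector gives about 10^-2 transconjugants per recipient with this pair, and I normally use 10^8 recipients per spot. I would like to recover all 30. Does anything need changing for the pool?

The usual approach is to wash, mix and spot untreated cells, and its weakness is that it loses library members when transfer is very rare. That happens when F. animalis is the recipient. At 10^-8 to 10^-7 transconjugants per cell, you would need billions of recipients, and it would be worth giving them 15 minutes in 12% ethanol followed by a wash. That can improve transfer roughly fourfold, although the evidence extends to only one strain and needs checking against untreated cells.

Your recipient, however, is E. coli K-12, and it takes this backbone at 10^-2. Recovering 30 equally abundant constructs with 95% probability requires about 30 × ln(600), or 190, independent transconjugants. Your normal spot should give around a million transconjugants, which is ample even allowing for siblings. Go ahead as usual.

1. Grow the donor pool with DAP and the plasmid's antibiotic, starting from a generous inoculum so that all the constructs are present. Grow the recipient in plain LB.
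2. Harvest both during exponential growth and wash them in antibiotic-free medium, so that carried-over drug does not inhibit the recipient.
3. Mix 10^8 recipients with donors at the ratio you used for the empty vector. Pellet gently and resuspend in a small volume.
4. Spot onto LB agar containing 300 µM DAP and incubate at 37°C for your normal mating time.
5. Resuspend the spot, wash it, and spread dilutions on selective agar without DAP, where the donor cannot grow. Plate each parent alone as a control.
6. Pool a few thousand colonies to allow for unequal abundance, and sequence the inserts to confirm that all 30 arrived.

This mating needs neither a stress treatment nor a larger culture.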